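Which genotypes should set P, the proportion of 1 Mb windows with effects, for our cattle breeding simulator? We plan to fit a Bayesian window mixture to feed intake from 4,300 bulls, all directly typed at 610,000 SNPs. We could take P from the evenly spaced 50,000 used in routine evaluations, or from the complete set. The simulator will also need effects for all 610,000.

Imputation error would be most people's objection to the complete set, but your bulls are directly typed.

The bigger issue is that you would multiply the predictors twelvefold without adding an observation, and then ask what share of their groups matter. Extra detail can make that answer worse, probably because a well-stocked group can fit noise whether or not it holds anything real.

Your groups are the windows. At full density, a common effect variance can let almost all of them in, even with chains that agree. Your simulator would then spread intake genetics over far too much of the genome. Giving windows their own variances fails differently: shrinking a window does the same job as dropping it, so P hardly leaves its initial value.

Take P from the 50,000, with a common variance, and fix it when you fit the complete set. You are still estimating the same quantity, since removing markers moves no causal loci.

For an included window with m SNPs, use inclusion probability min(1, k/m), with k = 10. Set the variance's prior mean to Va/(H × P₀ × W × k), where Va is additive genetic variance, H is mean heterozygosity, P₀ is the starting value and W is the window count. Start at both 0.04 and 0.4. This rests on limited simulations, so confirm that you can recover a known P on your bulls' genotypes. Then run all 610,000 with P held at the posterior mean, k = 2 and the prior recalculated.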